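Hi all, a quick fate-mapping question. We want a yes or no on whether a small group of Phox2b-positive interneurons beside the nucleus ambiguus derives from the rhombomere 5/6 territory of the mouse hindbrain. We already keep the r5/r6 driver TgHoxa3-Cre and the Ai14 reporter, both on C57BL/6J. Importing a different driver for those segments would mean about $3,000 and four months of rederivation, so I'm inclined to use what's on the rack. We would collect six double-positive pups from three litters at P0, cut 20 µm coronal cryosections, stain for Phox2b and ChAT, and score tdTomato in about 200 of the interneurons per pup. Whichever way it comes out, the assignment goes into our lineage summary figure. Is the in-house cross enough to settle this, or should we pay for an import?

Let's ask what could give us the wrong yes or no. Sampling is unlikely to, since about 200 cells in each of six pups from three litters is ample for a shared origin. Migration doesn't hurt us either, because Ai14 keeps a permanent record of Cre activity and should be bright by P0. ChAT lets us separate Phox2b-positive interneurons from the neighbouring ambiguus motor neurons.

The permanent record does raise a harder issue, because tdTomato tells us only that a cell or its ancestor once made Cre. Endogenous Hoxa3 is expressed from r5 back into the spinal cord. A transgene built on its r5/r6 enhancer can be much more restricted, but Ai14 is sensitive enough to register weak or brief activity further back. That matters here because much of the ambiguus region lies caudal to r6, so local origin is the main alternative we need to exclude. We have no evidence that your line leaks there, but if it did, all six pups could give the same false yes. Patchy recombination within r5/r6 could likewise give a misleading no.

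Both errors turn on where the caudal edge of recombination lies, so we need a landmark on each side of the r6/r7 border. ChAT gives us hypoglossal and dorsal vagal motor neurons behind it, which can expose a leak. In front of it, abducens neurons test only r5, and facial neurons settle in r6 but were born in r4. Neither certifies the back of r6, and a sharp red edge at P0 would not tell us which embryonic level it represents.

Logic takes us only as far as that blind spot. The experimental evidence, though limited, indicates that TgHoxa3-Cre really does miss caudal r6, while MafB-Cre recombines the entire segment. For neurons beside the nucleus ambiguus, that omission could reverse the answer.

We should therefore import MafB-Cre and make it the main test, because the line on the rack cannot settle a negative. The exact edge may vary with reporter and background, so we should map both drivers with Ai14 at E11.5. We also need to exclude late MafB expression in the interneurons themselves. Labelling by both lines would then indicate r5 or rostral r6, labelling by MafB-Cre alone would suggest caudal r6, and labelling by neither would support another origin.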